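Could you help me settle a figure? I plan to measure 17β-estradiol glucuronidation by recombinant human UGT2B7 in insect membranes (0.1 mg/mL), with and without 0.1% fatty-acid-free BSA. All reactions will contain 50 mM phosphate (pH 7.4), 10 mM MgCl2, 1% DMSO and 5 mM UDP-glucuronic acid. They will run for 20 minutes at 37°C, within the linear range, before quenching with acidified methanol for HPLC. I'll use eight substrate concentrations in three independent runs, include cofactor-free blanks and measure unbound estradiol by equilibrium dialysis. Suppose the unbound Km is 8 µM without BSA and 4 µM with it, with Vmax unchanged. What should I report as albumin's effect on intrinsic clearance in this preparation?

Intrinsic clearance is Vmax divided by unbound Km, so the question is whether anything besides albumin could have halved Km. Your 0.1% BSA is about 15 µM, enough to bind a substantial share of the estradiol, but your dialysis measurements account for that.

DMSO deserves a thought, since 1% is about 140 mM and solvents can inhibit UGTs. Its effect at this level is generally modest, however, and any proportional inhibition shared by both arms cancels in the ratio. To create your result, albumin would have to relieve a roughly 50% solvent inhibition. With DMSO in nearly ten-thousandfold excess, albumin cannot appreciably lower its concentration. Nor is that much solvent likely to stop albumin from tightly binding inhibitory fatty acids.

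Depletion also looks small. Assuming a rough Vmax of 0.1 to 0.5 nmol/min/mg, you would form at most 0.2 to 1 µM product in 20 minutes, negligible against 5 mM cofactor. At the lowest estradiol concentrations, roughly 3 to 12% would be consumed without BSA, and the average shortfall over the incubation would be half that. With BSA, the bound pool buffers the faster removal. This fits your linear rates and cannot explain a twofold shift.

Report that 0.1% BSA increased unbound intrinsic clearance about twofold, from Vmax/(8 µM) to Vmax/(4 µM), through a halving of unbound Km with no change in Vmax. Give the interval from your three runs and specify recombinant UGT2B7 in insect membranes at 0.1 mg/mL with 1% DMSO. The pattern is consistent with albumin sequestering competitively inhibitory fatty acids released from the membranes.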